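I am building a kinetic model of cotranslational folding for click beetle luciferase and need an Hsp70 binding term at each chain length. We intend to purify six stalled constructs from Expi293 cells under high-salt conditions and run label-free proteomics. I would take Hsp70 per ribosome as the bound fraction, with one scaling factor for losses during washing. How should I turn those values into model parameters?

These values arise by digesting everything that survives purification, so Hsp70 from the chain and Hsp70 from the ribosome end up in one number. With firefly luciferase, salt-washed human complexes retain around one Hsp70 per five 60S regardless of length, crosslinking to eL24 and not detectably to the chain. If your beetle enzyme follows suit, scaling up would turn background into apparently constant chain binding and distort the fitted folding rates.

Before fitting, blot identically washed chain-free 60S against your shortest and longest complexes for Hsp70 and both subunits, including an intact 80S reference. Then express each iBAQ value relative to the large-subunit mean, verify about one chain per particle, inspect 40S retention, and plot Hsp70 across all six lengths. Crosslinking mass spectrometry is a sensible way to place the chaperone, provided that the chain yields links of its own, such as to uL29.

Use occupancies as constraints only where length dependence and direct contacts support chain binding. If the profile is level and the contacts are ribosomal, exclude it as likely background, and leave the binding term free until you have an independent measurement.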